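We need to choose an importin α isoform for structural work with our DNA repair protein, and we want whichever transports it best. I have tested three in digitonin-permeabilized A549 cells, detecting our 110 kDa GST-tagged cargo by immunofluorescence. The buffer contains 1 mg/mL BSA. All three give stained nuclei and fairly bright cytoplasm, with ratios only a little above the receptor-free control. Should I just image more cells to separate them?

More cells will not remove a bias. That bright cytoplasm may be cargo bound to cellular remnants, which inflates your denominator and compresses the differences between isoforms. Your BSA is only a tenth of the concentration I would use as a blocker.

1. Put 0.01% Triton X-100 in the transport mix, diluting carefully from an intermediate stock. Although 0.25% opens nuclei, this much lower dose can reduce sticking and leave them able to import.
2. Compare it with no blocker and 10 mg/mL BSA under identical imaging settings. Triton may be slightly cleaner than BSA, but the evidence is narrow and qualitative.
3. After a full incubation, stain for PARP without further permeabilization. Only a 0.25% Triton control should stain. Your cargo is smaller than an antibody, so check a similarly sized dextran too. Leakage calls for less Triton or the higher BSA dose.
4. Retest each isoform with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran and energy for an hour at room temperature.

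Choose your isoform from at least 30 cells per condition, after confirming that accumulation requires receptors and energy.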